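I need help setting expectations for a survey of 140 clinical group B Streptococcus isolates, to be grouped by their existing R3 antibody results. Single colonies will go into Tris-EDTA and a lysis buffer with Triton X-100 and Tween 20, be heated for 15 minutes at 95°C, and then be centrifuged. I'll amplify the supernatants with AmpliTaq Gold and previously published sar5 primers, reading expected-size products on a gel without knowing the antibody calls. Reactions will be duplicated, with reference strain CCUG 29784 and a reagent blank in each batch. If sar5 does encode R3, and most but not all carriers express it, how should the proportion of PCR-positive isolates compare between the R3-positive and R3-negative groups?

If sar5 encodes R3, an isolate needs the gene to make the antigen, so essentially every R3-positive isolate should give the product. The R3-negative group will be a mixture of isolates that lack the gene and the few carriers that don't express it. PCR detects those silent carriers just as well as the expressing ones.

Could the primers amplify something else in a crude lysate and make non-carriers look positive? That would require two suitable binding sites, facing each other and spaced to give a band of the expected size. Chance mispriming rarely meets all those conditions, and hot-start AmpliTaq Gold reduces it further. Single colonies supply little foreign DNA, and crude preparation is more likely to weaken a reaction than to create a convincing band. With published primers, nothing here points to such a second target, so I wouldn't expect it to alter the comparison. Your blanks, reference strain and duplicates cover contamination and failed reactions, and blind reading keeps the antibody results from influencing borderline calls.

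The exact proportion among R3-negative isolates depends on how common the gene is. As an illustration only, if 20 of the 140 carried sar5 and 18 expressed it, you would find 18 of 18 R3-positive isolates to be PCR-positive, against 2 of 122 R3-negative isolates, or about 2%. If 70 carried it and 63 expressed it, the second figure would be 7 of 77, or about 9%. A few PCR-positive, antibody-negative isolates are therefore just what your hypothesis predicts. Report both proportions with confidence intervals and compare them with Fisher's exact test.

Expect the PCR-positive proportion to be at or near 100% in the R3-positive group and much lower in the R3-negative group, where it should be a small minority made up of the non-expressing carriers.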